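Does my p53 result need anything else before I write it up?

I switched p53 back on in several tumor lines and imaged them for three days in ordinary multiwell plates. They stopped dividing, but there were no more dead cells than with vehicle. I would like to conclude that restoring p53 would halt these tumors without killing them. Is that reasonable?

Most people would first add a staurosporine control, but that cannot show whether your culture permits p53-driven death. Cells that only arrest on plastic can both arrest and undergo apoptosis in Matrigel and in tumors. Embed your lines in Matrigel, allow 48 hours for colonies, then restore p53, keeping monolayers alongside. After 72 hours, stain intact gels for live and dead cells, and parallel gels for cleaved caspase-3. Report apoptosis if both the dead fraction and caspase staining exceed vehicle. Labs have had mixed results, so check whether format matters for your lines.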